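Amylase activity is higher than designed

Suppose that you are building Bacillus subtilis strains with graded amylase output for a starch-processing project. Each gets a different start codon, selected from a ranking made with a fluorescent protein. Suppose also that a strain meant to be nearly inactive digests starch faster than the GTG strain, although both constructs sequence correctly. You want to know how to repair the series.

The ranking may not apply to amylase. In E. coli, plasmid-borne GFP, RFP and lacZ give different start-codon strengths, and a codon that is silent in one can outperform GTG in another, even with the upstream DNA unchanged. That evidence comes from E. coli, so in Bacillus begin by checking your own gene.

1. Mark any in-frame ATG, GTG or TTG within roughly ten codons before or after the amylase start.
2. Prepare strains with ATG, TTG, GTG, CAA and TAA at that position, and include the surprising variant.
3. Assay three sequence-confirmed clones per codon at the same growth phase, reporting activity as a fraction of ATG.
4. Treat appreciable activity from TAA or CAA as a hint of initiation elsewhere.

Simply moving to the next codon down the fluorescent ranking would repeat the original assumption. Keep using that ranking only if the panel agrees with it, and confirm each final strain. Otherwise, the first thing to try, though unproven in Bacillus, is to randomize all three bases of the start and select your series by measured amylase activity.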